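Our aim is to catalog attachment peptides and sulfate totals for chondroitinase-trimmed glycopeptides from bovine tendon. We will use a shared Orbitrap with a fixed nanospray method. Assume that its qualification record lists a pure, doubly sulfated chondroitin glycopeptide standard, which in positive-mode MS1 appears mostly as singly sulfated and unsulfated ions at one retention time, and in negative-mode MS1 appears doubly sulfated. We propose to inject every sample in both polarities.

We will proceed with both polarities, using positive mode for peptide identity and negative mode for sulfate totals.

A second injection can be unnecessary when trimmed glycopeptides lose little sulfate in the source, as they do in positive-mode nanospray on an Orbitrap Fusion. In that case the extensive loss comes during HCD, after the precursor has been weighed. Our qualification record shows something different. A standard known to carry two sulfates is already mostly short of them in positive-mode MS1, under the method we must use. Whatever causes that loss, positive-mode precursors will undercount here.

The analysis has three steps.

1. We will identify each peptide from positive-mode HCD, requiring at least three b/y ions together with linker fragments or the bare peptide.
2. We will match it to negative-mode precursors with the same peptide and sugar composition, allowing 79.9568 Da per sulfate.
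3. We will subtract any phosphate, indicated by a positive-mode fragment 212.0086 Da above the bare peptide.

The catalog will report each peptide from the positive run alongside its sulfate total from the negative run.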